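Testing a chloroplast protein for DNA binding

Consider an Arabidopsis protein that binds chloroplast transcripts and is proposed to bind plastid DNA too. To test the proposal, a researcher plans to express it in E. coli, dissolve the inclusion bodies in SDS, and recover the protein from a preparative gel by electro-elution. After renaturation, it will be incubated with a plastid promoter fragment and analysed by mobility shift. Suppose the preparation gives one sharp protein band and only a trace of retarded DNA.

A quick verdict of "binds RNA only" could discard a real DNA-binding protein. It assumes that SDS removes nucleic acid and that one protein band proves purity. Yet bacterial RNA accompanies a variety of RNA-binding proteins, and in the nuclear protein coilin it persists through boiling in SDS, electrophoresis and electro-elution, then interferes with DNA binding. Such persistence and masking are not established outside coilin. For the chloroplast protein, treat them as a possibility to eliminate.

The central step is to digest RNA before the promoter fragment is added. Per 500 ng of protein, start with 0.5 units of RNase A and 20 units of RNase T1, and incubate at 37°C for 30 minutes. These amounts leave no visible RNA in human coilin and should be adjusted to suit the protein. Take a second portion of the same stock through a mock incubation, and compare the two side by side on the same fragment.

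Two further lanes guard against false positives. The fragment with RNases alone shows any retardation due to RNase A, which can bind DNA. Digested protein without the fragment shows any bacterial DNA, which withstands RNase and can be misread as a complex.

Before accepting a faint shift, examine the digested sample, because RNase precipitates some proteins and leaves RNA on others. Verify that the protein is still in solution and that no RNA appears on a stained agarose gel. Then separate the protein from the digestion products and measure A260/280. About 0.5–0.7 is an approximate guide, and contaminating DNA also elevates the value.

When digestion is unsuccessful, try anion exchange or, alternatively, on-column washing with 4–8 M urea and subsequent refolding. Each removes the bulk of the RNA from at least one other protein, although recovery of DNA binding is uncertain. Check the product in the same way, and base the verdict on whichever preparation proves both soluble and free of RNA.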